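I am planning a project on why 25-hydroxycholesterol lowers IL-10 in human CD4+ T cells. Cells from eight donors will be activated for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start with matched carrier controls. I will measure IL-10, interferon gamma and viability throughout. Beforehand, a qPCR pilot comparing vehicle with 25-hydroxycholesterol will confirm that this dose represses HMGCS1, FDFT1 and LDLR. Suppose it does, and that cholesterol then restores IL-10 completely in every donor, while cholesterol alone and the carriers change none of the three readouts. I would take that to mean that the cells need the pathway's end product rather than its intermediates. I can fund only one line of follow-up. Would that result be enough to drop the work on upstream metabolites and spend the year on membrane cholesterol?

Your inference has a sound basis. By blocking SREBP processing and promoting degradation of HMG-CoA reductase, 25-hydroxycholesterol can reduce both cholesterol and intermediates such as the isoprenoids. Supplying cholesterol separates those possibilities only if the pathway stays suppressed during the rescue. Does your design show that? The pilot tests the oxysterol alone, and none of your three readouts reports on synthesis. If the cholesterol preparation counteracted the inhibitor, intermediates could return along with IL-10 in every donor, while cholesterol alone and the carriers still did nothing.

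Textbook feedback would predict continued repression, but limited experimental evidence in activated human CD4+ cells suggests that soluble cholesterol can restore these SREBP-2 target transcripts despite the oxysterol. The cause is unknown, and it may depend on the formulation, so you need to check it with yours.

That result would therefore not be enough to drop the upstream work. Before assigning the year, measure HMGCS1, FDFT1 and LDLR at 36 hours in all four conditions, each relative to the same donor's vehicle. If they stay low while IL-10 recovers, cholesterol is probably bypassing the block, and the membrane project is a reasonable choice. If they recover too, the rescue cannot distinguish cholesterol supply from resumed synthesis or neutralization of the oxysterol, and the intermediates remain candidates.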